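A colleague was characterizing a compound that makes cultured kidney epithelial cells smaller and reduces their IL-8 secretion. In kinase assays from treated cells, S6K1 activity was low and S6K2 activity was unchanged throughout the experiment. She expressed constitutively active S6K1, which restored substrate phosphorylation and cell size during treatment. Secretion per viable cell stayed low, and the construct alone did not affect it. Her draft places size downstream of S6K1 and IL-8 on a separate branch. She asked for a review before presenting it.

Her diagram is reasonable, and she can present it as drawn. A rescue of only some effects needs more investigation when the treatment shuts down several members of a kinase family. Replacing one then leaves the others inactive, and an unrescued output may belong to one of them.

Here, S6K2 kept its activity throughout treatment. S6K1 was the only member inhibited, and it is the member she replaced. There is therefore no missing S6K activity to explain the low secretion, and knocking down the two isoforms individually is unnecessary for her conclusion.

The usual controls support her reading. Substrate phosphorylation shows that the construct functions in the presence of the compound. The construct-only condition argues against an overexpression artifact, and normalizing to viable cells accounts for differences in cell number.

Her legend should say that active S6K1 restores size, whereas the compound suppresses IL-8 secretion even with S6K activity restored. The second branch should carry no named mediator yet. She can proceed to measuring IL-8 mRNA and intracellular protein to learn whether production or release is affected.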